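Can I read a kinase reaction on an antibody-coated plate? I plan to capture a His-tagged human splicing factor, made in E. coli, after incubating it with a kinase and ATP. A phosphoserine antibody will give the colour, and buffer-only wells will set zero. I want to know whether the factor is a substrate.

Best answer: Buffer wells miss any phosphate the factor brings with it. Proteins lacking kinase domains can leave E. coli phosphorylated on serine, threonine and tyrosine. That rests on one plant protein, AtUBP1b, so check yours by blotting about 5 µg with and without lambda phosphatase, beside a known phosphoprotein treated likewise. Don't count on treatment to give you zero, since by eye it removes only part of AtUBP1b's blot signal. Put no-kinase wells from the same preparation on every plate, and credit the kinase only with signal above them.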